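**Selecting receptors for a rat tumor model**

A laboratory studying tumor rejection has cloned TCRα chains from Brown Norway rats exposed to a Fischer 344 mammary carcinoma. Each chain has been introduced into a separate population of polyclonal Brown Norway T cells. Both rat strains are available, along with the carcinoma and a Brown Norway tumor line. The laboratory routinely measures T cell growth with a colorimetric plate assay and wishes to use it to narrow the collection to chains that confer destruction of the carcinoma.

Proliferation and cytotoxicity are distinct responses, and a tumor may trigger the second without detectably triggering the first. Selection on the carcinoma alone can therefore eliminate effective chains. Fischer 344 splenocytes offer the same MHC haplotype on a population containing professional antigen-presenting cells, which may stimulate division more effectively. The governing rule is to use both stimulators, accept a response to either, and base the final choice on killing.

The following conditions come from mouse work, so first verify that they arrest the rat stimulators.

1. Expose Fischer 344 and control Brown Norway splenocytes to mitomycin C at 25 µg/mL for 45 minutes at 37°C. After three washes, dispense 300,000 with 100,000 responders into round-bottom wells.
2. Expose both tumors to 50 µg/mL for 60 minutes. After washing, dispense 50,000 with 100,000 responders into flat-bottom wells. Prepare responder-only wells as well.
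3. Maintain triplicate 200 µL cultures for 72 hours, measure tetrazolium reduction, and perform an independent repeat.
4. Evaluate each assay separately by ANOVA with Tukey's correction. A positive response to Fischer 344 cells significantly exceeds the chain's syngeneic and responder-only backgrounds, and the responses of untransduced and vector-only cells to the same stimulator.
5. Retain all chains with at least one positive assay.
6. Incubate these populations with untreated fluorescent tumor cells at 2:1 for 24 hours, and stain with propidium iodide. Express dead fluorescent targets as a fraction of all fluorescent targets. Select chains that kill the carcinoma significantly better than control T cells and spare the Brown Norway tumor.

Confirmation is necessary because spleen and carcinoma need not display the same antigens. For the same reason, splenocytes cannot detect a carcinoma-specific response unless provided with its antigen.

In mice, tumor-only selection can forfeit approximately half the killers, but that estimate has little evidence behind it and may not transfer to rats. Costimulatory tumors or more sensitive readouts may reduce the loss. To assess it locally, count the confirmed killers detected only by splenocytes. Chains negative in both assays should also be sampled for killing, and a small collection should be tested in full.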